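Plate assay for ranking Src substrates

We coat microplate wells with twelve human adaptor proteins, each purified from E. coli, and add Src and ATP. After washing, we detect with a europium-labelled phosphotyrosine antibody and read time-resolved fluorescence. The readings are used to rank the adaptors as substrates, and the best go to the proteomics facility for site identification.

1. Give every preparation its own no-Src wells. E. coli can phosphorylate non-kinase proteins on tyrosine, serine and threonine (how often is unknown), and buffer blanks miss this.
2. Keep those wells even after phosphatase treatment, because phosphate can survive it.
3. Divide unsaturated readings by bound adaptor amount, then subtract the no-Src value. Rank reproducible gains requiring ATP and active Src, since raw brightness includes old phosphate.
4. Send untreated protein from the same batch for mapping too, because only new or increased sites count.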